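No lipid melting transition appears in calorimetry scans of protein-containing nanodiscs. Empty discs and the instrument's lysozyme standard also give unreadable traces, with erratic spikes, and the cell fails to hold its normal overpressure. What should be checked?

Check the pressure seal first. Without overpressure, bubbles form and cause spikes, and the failed lysozyme run means these scans say nothing about your discs.

1. Inspect the cap's O-ring and seat, clean them, and replace a nicked or flattened ring. Check any gas supply and fittings.
2. Clean the cells as the manual directs, since deposits trap bubbles.
3. Degas water for about 10 minutes, fill both cells slowly, and confirm that pressure holds and repeated scans overlay. If it still leaks, call for service.
4. Rerun lysozyme, then empty discs, against matched buffer.

Then try loaded discs at about 1 to 2 mM lipid and 60 °C per hour, starting well below the expected transition, which will be broader and weaker than in liposomes.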